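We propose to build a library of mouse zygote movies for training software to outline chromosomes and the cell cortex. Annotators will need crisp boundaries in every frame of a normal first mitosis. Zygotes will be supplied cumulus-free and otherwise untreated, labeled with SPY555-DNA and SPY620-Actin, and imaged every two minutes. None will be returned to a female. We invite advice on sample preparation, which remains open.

The proposal needs high contrast on a small light budget, from cells that arrive wrapped in a coat. The tempting choice is to leave any permeable coat alone. However, permeability says little about the final strength of a stain, and whatever signal is forfeited in preparation tends to be bought back with damaging illumination.

As supplied, these zygotes will have a zona pellucida and are likely to be dim. Annotators would either guess at boundaries or receive brighter movies of light-stressed divisions, and the software would learn those as normal.

I recommend specifying zona removal. Despite the small size of the dyes, it reportedly gives much stronger labeling in mouse zygotes. The support is a single laboratory's observation, unquantified and unexplained.

Expose small batches to acid Tyrode's only until the zona dissolves, then wash immediately in several KSOM drops, pipetting gently because the cells become sticky. Stain in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 for 1.5 hours, without oil. Image with each dye at 1:1,500, adding oil only once the zygotes are in the chamber. Check their timing against unstained intact and zona-free controls, and establish the library's exposure on zona-free zygotes, with no reliance on settings from intact ones.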